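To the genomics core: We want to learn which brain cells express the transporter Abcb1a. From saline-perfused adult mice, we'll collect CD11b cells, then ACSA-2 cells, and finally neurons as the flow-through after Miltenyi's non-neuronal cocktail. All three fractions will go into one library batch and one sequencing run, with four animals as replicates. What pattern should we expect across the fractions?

Batch effects are the usual concern in such comparisons, but your single library batch and run take care of that. More important is that two fractions are captured by a marker, while the third is a remainder. Cells that no reagent binds well collect in the remainder and inherit its name. Brain endothelium expresses Abcb1a strongly, and neither glial selection targets it. You could therefore see the highest signal in your "neurons" and assign a blood–brain barrier transporter to the wrong cell.

We can't promise either pattern, because experience with this cocktail varies. It can deliver at least 90% purity, or let endothelial cells or oligodendrocytes through. Please send a trial fraction first, for RT-qPCR of Cldn5, Pecam1 and Olig2 relative to Map2.

Should endothelium show up, include 10 µL of CD31 MicroBeads with your 20 µL of anti-biotin beads, and see whether Abcb1a falls along with Cldn5. For lingering oligodendrocytes, try an earlier anti-O4 depletion. We'll also measure the RNA, since recovery can be just 24,000 cells. If it's short of about 100 ng, all three fractions should get the same low-input preparation.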